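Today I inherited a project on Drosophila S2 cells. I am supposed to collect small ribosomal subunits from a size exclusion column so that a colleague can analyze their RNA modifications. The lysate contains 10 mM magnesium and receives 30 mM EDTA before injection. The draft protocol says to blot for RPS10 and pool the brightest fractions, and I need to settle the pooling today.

I must choose the pool by assaying 18S and 28S rRNA across the run and taking the 18S-rich fractions. In human lysate, this much EDTA seems to dislodge essentially all RPS10 and some RPLP0. If flies behave similarly, the brightest RPS10 fractions will elute late and contain no small subunits, and I would hand over the wrong tubes. I do not know whether fly ribosomes retain it, so I will save the late fractions too and compare RPS10 with 18S in treated and untreated runs before trusting that antibody.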